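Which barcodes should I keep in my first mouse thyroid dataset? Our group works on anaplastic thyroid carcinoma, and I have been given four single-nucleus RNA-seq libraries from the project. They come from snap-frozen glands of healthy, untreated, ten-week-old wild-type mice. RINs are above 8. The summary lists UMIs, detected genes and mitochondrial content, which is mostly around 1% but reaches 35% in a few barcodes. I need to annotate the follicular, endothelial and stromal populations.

Remove nuclei with more than about 5% mitochondrial content, defined as 100 × mitochondrial UMIs / total UMIs. A clean nucleus carries very little mitochondrial RNA, so high values in these samples most likely mean attached cytoplasm or debris.

The exception arises in necrotic tumors, where death within the tissue can push real populations far past that line. There you would allow up to roughly 50% and investigate with clustering and staining. Your libraries come from healthy wild-type glands, which have no dying tumor compartment to protect, so the ordinary rule fits.

The rest is routine. Use counts corrected for ambient RNA, which matters because abundant thyroglobulin transcripts can spill into other profiles. Exclude doublets, and tune minimums of around 500 UMIs and 300 genes to each library's histograms. Check that no library loses an unusual share, as that would suggest a poor isolation. After SCTransform and clustering, use Tg and Pax8 for follicular cells, Pecam1 for endothelium, and Col1a1 and Pdgfra for fibroblasts.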